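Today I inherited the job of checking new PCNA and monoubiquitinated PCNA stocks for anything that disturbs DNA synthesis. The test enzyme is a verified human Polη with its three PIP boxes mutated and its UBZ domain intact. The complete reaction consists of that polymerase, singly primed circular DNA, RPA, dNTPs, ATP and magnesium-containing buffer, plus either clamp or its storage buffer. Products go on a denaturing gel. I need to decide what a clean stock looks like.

I remember that this mutant can extend less when either clamp is present, and that its UBZ gives no rescue without a PIP box. That happens when RFC loads the clamp onto primed DNA, where it apparently gets in the way of the primer end. So I need to ask whether anything here gets loaded.

These reactions contain no RFC. ATP alone does not load PCNA, and a circular template has no free end for the ring to slide over. The clamps will stay in solution, so the ordinary expectation applies: a clean stock should leave extension essentially unchanged.

1. I will set up reactions with storage buffer, PCNA and monoubiquitinated PCNA from one master mix. Matching the added volumes will keep salt and glycerol the same throughout.

2. I will start with 1 nM polymerase, 1.3 nM template, 360 nM RPA and 20 nM clamp trimer, in 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. If necessary, I will adjust the time until the buffer lane is clearly measurable but unsaturated.

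3. I will also incubate each stock with the substrate and no Polη. Extension there would reveal a contaminating polymerase, while shortened primer would point to a nuclease.

4. For each lane, I will measure the fraction of primers extended beyond a fixed length. Dividing each clamp value by the buffer value gives my ratio.

5. I will run replicates and use the scatter among buffer reactions to judge how close to one is close enough.

6. I will pass stocks whose ratios lie within that scatter and whose Polη-free lanes are clean. A reproducible drop would make me look for an inhibitor, nuclease or buffer mismatch. A rise would make me look for polymerase carryover.

My report will say that the stocks do or do not interfere with basal synthesis. Whether they load properly is a separate test.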